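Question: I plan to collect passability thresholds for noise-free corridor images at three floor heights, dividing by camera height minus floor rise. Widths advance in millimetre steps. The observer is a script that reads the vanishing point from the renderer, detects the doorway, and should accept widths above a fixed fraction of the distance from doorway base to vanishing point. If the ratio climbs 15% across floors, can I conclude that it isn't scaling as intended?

Best answer: Coarse sampling is the common worry, but millimetre steps are far too fine to explain 15%. Your denominator is calculated on the observer's behalf, which causes trouble when the observer has a reference of its own. Humans do: their perceived eye level can stray from the vanishing point and rise with the floor, so a climbing ratio needn't mean failed scaling.

Your script has no separate sense of eye level. It is handed the vanishing point, so geometric height is the right denominator by construction. Yes, such a climb would show faulty scaling. Keep your analysis, and if it appears, debug the doorway detection and decision rule.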